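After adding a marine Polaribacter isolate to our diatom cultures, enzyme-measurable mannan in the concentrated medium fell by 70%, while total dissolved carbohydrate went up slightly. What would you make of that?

My best bet is that the Polaribacter is cutting or modifying the mannan, with much of the sugar staying in solution, but rule out assay interference before trusting the 70%. Total carbohydrate can't show how much was eaten, because other released sugars could easily mask the loss. I'd consider these explanations, in order:

1. Partial degradation leaves fragments that your enzymes miss or that escape during concentration, so check the filtrate too.
2. Something in the coculture inhibits the assay. Concentrating and desalting retain other polymers, possibly including inhibitory sulfated glycans, and mannan-degrading enzymes can fail on diatom exudate until it is purified.
3. The bacteria consume the mannan while they or the diatoms release other carbohydrates.
4. The diatoms secrete less mannan, or it ends up in aggregates removed with the cells. Normalise to diatom counts and check the pellet.

First spike pure mannan into both concentrates and into buffer. If a concentrate gains less signal than buffer, purify both by anion exchange, desalt and reassay. Then measure mannose after acid hydrolysis in the concentrate, filtrate and pellet, desalting without losing small sugars. If total mannose is unchanged, the mannan has been altered, moved or missed by the assay. If it has fallen, suspect consumption or lower secretion.

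To separate those two, grow the isolate in cell-free diatom medium with added nitrogen and phosphate, alongside an uninoculated control, and sample over three to five days. Mannose loss with bacterial growth would be good evidence of consumption. Heat the samples promptly, as bacterial enzymes can keep working during concentration.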